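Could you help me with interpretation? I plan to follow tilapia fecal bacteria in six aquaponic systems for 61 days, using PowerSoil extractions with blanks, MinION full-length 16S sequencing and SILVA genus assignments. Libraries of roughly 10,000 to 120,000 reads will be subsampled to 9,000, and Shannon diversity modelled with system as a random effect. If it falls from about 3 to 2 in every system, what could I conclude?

I picture myself as an anaerobe leaving a tilapia's gut. Within minutes, oxygenated water reaches the outside of my fecal strand, and I may stop growing. My DNA remains, though, and that is what gets counted. If I am collected promptly and frozen, I reach the bead tube in nearly my original proportion. If I wait for hours in warm water, my aerobic neighbors can outgrow me. To create this trend, however, such waits would have to change systematically over the study in all six systems, and nothing suggests that.

Next I am lysed, amplified and named. A tough wall or primer mismatch could leave me undercounted, but the same procedure applies on every date. If I am very rare, subsampling may lose me, yet I contribute almost nothing to Shannon diversity. Assuming natural logarithms, a fall from 3 to 2 means going from roughly 20 effective genera to 7, far beyond sampling error at 9,000 reads.

With consistent collection and clean blanks, I would conclude that genus-level fecal diversity declined substantially and reproducibly over the 61 days. I would inspect the abundances to see whether genera disappeared or a few became dominant. The trend alone would not separate fish age, diet and system maturation as causes, or show poorer health.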